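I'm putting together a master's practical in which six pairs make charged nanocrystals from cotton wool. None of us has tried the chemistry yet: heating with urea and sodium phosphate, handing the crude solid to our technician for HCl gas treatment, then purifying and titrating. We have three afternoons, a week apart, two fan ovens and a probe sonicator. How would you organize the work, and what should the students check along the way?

I'd phosphorylate in week one, purify in week two, and disperse and titrate in week three. Let the bake run for about three days, because undercured crude solid blackens almost instantly and irreversibly in HCl gas, apparently from leftover urea or its breakdown products. Run it yourselves first with the technician to confirm the timing, keeping spare material from every stage to rescue failed batches.

For each pair, try 2 g of cotton with 2.4 g urea and 1 g sodium dihydrogen phosphate in 15 mL water, in a weighed dish. Bake at 105 °C, venting both ovens to extraction because ammonia comes off. Students take turns recording mass and colour twice daily, stopping when the mass levels off, roughly at that of the cotton plus phosphate. Dry, white material can still be undercured, while slight surface browning is fine.

The technician then blends the samples, lets them take up room moisture and tests a pinch of each in HCl. If it blackens, bake the rest longer. Otherwise, hydrolyse and air the samples, plus an unphosphorylated control.

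In week two, check that the solid crumbles, suspend and neutralize it, then wash by centrifuging or filtering, tracking pH and conductivity. Start with a 1 M HCl wash to remove ammonium, which distorts the titration. Keep cloudy washings, which contain product. Neutralize and dialyse until the next session, arranging several water changes.

In week three, allow each pair ten minutes of sonication on ice at about 0.5 wt%. Acidify a known portion with HCl and titrate conductometrically with 0.05 M NaOH, drying another for solids content. Expect very roughly 1 to 2 mmol of charge per gram, remembering that each phosphate can contribute two protons. Pairs waiting for the probe can practise on your spare batch and look for flow birefringence between crossed polarizers.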